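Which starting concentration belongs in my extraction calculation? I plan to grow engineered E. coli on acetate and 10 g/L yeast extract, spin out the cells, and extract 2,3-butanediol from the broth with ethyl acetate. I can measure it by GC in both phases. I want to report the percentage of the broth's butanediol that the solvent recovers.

Most people would use the total measured titer, and that is correct here. Yeast extract causes trouble when you credit product to acetate, because in at least one engineered E. coli it accounts for nearly all the diols. That calls for defined medium and an acetate-free control. You are measuring recovery, however, and butanediol partitions identically whichever substrate supplied its carbon. Calculate 100 × (extract concentration × extract volume) / (starting broth concentration × broth volume), measuring the extract volume after separation. Keep your broth and use the full titer.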